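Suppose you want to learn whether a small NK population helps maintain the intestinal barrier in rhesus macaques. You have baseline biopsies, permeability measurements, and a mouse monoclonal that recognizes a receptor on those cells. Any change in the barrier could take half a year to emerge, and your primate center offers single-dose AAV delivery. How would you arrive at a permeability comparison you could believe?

A macaque can express an antibody with mouse variable domains for many months without rejecting it. That surprises people who know how quickly vectored HIV antibodies vanish, but those carry extreme somatic mutation, which tracks with anti-drug responses. Borrow their failure rate and you will reach for immunosuppressants, disturbing the very mucosa you are measuring, or graft frameworks and risk your affinity.

So try the simple chimera first. Attach the unaltered variable domains to tagged rhesus IgG1 carrying LS substitutions for longer half-life. Put three miR-142 target sites after the coding region. Inject seronegative animals with AAV9, 3 × 10^12 genome copies per kilogram, divided among six muscle sites, and give no immunosuppressants.

Before interpreting permeability, examine the biopsies. Expect roughly a tenth of the targets to remain, stain for the tag to expose masked cells, and check whether receptor-bearing T cells disappeared too. Confirm durability in healthy animals, because experience extends only to one antibody in SIV-infected ones. Reconsider the design when rising anti-drug antibodies, plunging serum levels and returning cells occur together.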